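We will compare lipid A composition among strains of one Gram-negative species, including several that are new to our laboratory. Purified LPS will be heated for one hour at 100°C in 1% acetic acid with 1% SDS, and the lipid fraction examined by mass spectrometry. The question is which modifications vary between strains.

In at least one species, this treatment cleaves several strains' LPS yet fails on another's, possibly through core polysaccharide differences. Each new strain will therefore be piloted beside a cleavable control, comparing equal treated and untreated loads on silver-stained gels. Persistent intact LPS will trigger four-hour time courses, sampled hourly, with both reagents at 2% and then, if required, 4%. Escalated samples will be cross-checked using independent preparations hydrolyzed in 1 M acetic acid, and damage assessed in the control at both strengths. Each main sample will receive the least severe effective treatment.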